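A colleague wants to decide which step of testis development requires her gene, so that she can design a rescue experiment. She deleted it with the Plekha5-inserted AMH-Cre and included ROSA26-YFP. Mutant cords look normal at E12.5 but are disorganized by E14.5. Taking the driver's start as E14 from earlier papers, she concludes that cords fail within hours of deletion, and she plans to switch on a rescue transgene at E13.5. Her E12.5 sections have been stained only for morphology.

Review: The rescue may come too late. E14 is only an upper bound, since this driver can label essentially all Sertoli cells by E12.5, with protein loss following about a day later. Her defect may have developed over a day or more. She should stain E11.5 (sexed by PCR), E12.5, E13.5 and E14.5 gonads for YFP and her protein, bracket recombination and protein loss separately, and begin rescue before the protein declines. Reports are mixed and E11.5 is not a proven negative, so she must verify both intervals herself.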